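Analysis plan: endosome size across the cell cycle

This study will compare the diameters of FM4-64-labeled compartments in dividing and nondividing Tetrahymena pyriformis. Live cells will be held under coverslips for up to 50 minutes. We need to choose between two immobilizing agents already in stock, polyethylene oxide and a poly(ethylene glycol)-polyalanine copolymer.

With either agent, we will check dye images, work early and log slide age. Polymer-mounted T. thermophila can develop apparent multivesicular phagosomes whose dye could get them measured as endosomes. Qualitatively, affected cells increase with time and are particularly evident in polyethylene oxide, but the copolymer cannot be assumed safe. For our species this is a possibility to test, so we will compare aging and fresh mounts in both agents and prefer one in which the structures stay rare. If they accumulate with mounting in both, we will try earlier slide replacement, reserving selection of cells with few or none as an unproven fallback.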